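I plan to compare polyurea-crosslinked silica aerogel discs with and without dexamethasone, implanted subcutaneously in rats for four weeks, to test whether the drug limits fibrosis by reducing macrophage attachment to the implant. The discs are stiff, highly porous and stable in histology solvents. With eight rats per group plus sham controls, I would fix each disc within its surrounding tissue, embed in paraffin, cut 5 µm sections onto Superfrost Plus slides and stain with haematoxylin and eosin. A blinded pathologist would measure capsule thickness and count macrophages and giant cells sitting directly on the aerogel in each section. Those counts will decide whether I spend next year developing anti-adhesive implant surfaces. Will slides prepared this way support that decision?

I need these slides to show which cells were touching the aerogel in life, equally faithfully in both groups. The discs tolerate the solvents, so dissolution isn't a concern. Shams cover the surgical response, and blinding covers the reader's expectations.

Surviving xylene doesn't mean surviving the microtome, though. I would be cutting a stiff solid inside soft tissue, supported only by wax that may penetrate its fine pores poorly. I expect some chattering, fragmentation or separation at the boundary. Charged slides help hold tissue, but can't be relied on to hold rigid, porous fragments through dewaxing and staining. Lost aerogel could take its adherent cells along or leave them beside an empty space.

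Would that just add noise? Probably not, because dexamethasone should change the tissue holding the disc. A thin, loose capsule may peel away more readily than a thick, integrated one. Treated implants could then show fewer attached cells simply because less interface survived. Blinding can't fix that, and scoring only intact stretches would select the best-attached regions. Capsule thickness should be more robust, but doesn't measure attachment.

Even with a perfect interface, dexamethasone can reduce macrophage recruitment. Fewer cells on the surface might just mean fewer arrived, so I need the nearby population as a comparison. Reduced attachment would still only suggest a cause for the thinner capsule.

I wouldn't commit a year on these paraffin slides. I'll embed the discs and tissue in hard resin, first confirming on a few pilot implants from each group that sections retain a continuous interface. Then I'll count attached cells per length of surface relative to macrophages in the adjacent tissue.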